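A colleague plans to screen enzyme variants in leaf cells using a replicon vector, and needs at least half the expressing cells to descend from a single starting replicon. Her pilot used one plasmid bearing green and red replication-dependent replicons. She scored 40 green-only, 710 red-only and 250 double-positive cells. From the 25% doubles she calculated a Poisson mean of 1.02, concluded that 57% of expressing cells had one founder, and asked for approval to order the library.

The order should wait, because these counts miss her target. Her conversion, λ = 4 artanh(f), holds only when both colours found lineages equally often. That would give similar numbers of green-only and red-only cells, and she has 40 against 710. A common plasmid ensures that the replicons arrive together, but they can still establish unequally. Many of her red-only cells will hold several red founders.

She should estimate each colour separately. Among red-positive cells, the fraction lacking green is exp(−λg), so λg = ln(1 + 250/710) = 0.30. Likewise, λr = ln(1 + 250/40) = 1.98. The total λ is 2.28, with green supplying 13%.

The single-founder fraction among expressing cells is λ/(exp(λ) − 1), or about 26%. Roughly three quarters therefore have multiple founders.

She should repeat this calculation leaf by leaf and bootstrap the leaves, since the scarce green-only class limits precision. The estimate assumes independent Poisson founders and no spread between cells. As library variants will arrive on separate plasmids, she should also test that arrangement over a tenfold dose range. Dilution may not lower λ.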